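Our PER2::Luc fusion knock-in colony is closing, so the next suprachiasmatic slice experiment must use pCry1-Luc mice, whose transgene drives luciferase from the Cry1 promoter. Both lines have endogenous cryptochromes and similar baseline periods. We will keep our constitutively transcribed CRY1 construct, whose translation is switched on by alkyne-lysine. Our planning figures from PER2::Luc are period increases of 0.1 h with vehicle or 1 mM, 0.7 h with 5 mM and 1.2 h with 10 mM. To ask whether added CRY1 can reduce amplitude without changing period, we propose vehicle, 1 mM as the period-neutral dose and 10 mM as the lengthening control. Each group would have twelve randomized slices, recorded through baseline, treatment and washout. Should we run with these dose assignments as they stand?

If added CRY1 can reduce amplitude without changing period, I should see a smaller oscillation at 1 mM with a period matching vehicle, lengthening at 10 mM, and recovery on washout. Randomization, baseline recordings and vehicle cover slice differences and ordinary damping. Both lines have endogenous cryptochromes, so I am supplementing a working clock in either case.

The design still rests on 1 mM being both active and period-neutral in the new line. The construct is unchanged, so I expect similar CRY1 production. But is the clock receiving it the same? PER2::Luc attaches luciferase to PER2 itself, the partner that binds CRY1 and helps govern its stability and nuclear entry. The pCry1-Luc mice have native PER2. Changing reporter therefore also changes a protein through which my treatment acts. Similar baseline periods don't settle this, because two clocks can run at the same speed and differ in their sensitivity to extra CRY1.

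How much margin do I have? The planning figures give about 0.6 h above vehicle at 5 mM and 1.1 h at 10 mM. A straight line predicts roughly 0.1 h at 1 mM, which could easily have been missed, so I have no firm evidence of a threshold. If native PER2 makes the clock more responsive, 1 mM could lengthen period appreciably, leaving me two lengthening doses and no test of the question. If it makes the clock less responsive, 1 mM might do nothing.

Could I also get the hoped-for picture misleadingly? CRY1 represses the Cry1 promoter, so luminescence could fall clearly while a small period change stayed nonsignificant. If the standard deviation of period changes were 0.3 h, twelve slices per group would give a 95% interval of about ±0.25 h on the difference. That is useful precision, but it only bounds the change, and it cannot rescue a misplaced dose.

I won't fix these assignments yet. I will first run a small titration in pCry1-Luc slices, using vehicle and 0.3, 1, 3 and 10 mM, with the acceptable period difference defined beforehand. The twelve-slice experiment will then use vehicle, the highest dose that stays within that margin, and a dose that clearly lengthens period in this line.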